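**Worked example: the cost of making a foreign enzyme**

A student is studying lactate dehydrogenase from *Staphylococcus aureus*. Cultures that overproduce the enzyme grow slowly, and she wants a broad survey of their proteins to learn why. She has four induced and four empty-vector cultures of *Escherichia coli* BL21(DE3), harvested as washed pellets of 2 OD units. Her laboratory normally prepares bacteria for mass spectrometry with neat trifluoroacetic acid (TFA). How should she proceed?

The choice of lysis depends on the cells being opened. Brief TFA treatment can give much poorer peptide coverage than bead-beating when those cells are *S. aureus*, even though they all die and the protein assay looks ordinary. Incomplete disruption of the wall is a possible, unproven explanation. For that organism, or an untested one, the acid method should be judged by peptide identifications against bead-beating before it is adopted.

Here, only the gene is staphylococcal. The cells are a standard laboratory *E. coli*, a species in which TFA gives depth comparable to mechanical disruption. The student should use her usual preparation.

1. Remove residual liquid from each pellet. In a fume hood, wearing acid-resistant protection, add 50 µL of neat TFA and mix.
2. Incubate for 5 minutes at 55 °C. Stronger heating is unnecessary and risks hydrolysing the proteins.
3. Neutralise with 450 µL of 2 M Tris base, and confirm that the pH is near 8.
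4. Measure the protein concentration and take the same amount, such as 20 µg, from every sample.
5. Reduce and alkylate the cysteines, then dilute about fivefold with water to lower the salt concentration.
6. Add one part trypsin to 50 parts protein by mass, and digest overnight at 37 °C.
7. Acidify and desalt the digests. Inject equal peptide amounts in random order, using one acquisition method.
8. Search against the host proteome, the plasmid-encoded proteins and common contaminants at a 1% false discovery rate.
9. Normalise the host protein intensities and compare the two groups, correcting for multiple testing.

She can then examine changes in chaperones, ribosomal proteins and metabolic enzymes for clues to the slow growth. The origin of the cloned gene gives her no reason to add a lysis comparison.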